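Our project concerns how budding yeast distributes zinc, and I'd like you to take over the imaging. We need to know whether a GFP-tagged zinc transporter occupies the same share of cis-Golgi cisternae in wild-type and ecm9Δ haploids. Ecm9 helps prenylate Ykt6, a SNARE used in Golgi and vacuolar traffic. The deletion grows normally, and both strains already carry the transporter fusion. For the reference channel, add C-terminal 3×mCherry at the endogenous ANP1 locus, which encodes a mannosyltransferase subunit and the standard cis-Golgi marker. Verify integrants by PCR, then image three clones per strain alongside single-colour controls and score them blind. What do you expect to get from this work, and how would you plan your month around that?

My first instinct is to allow a week for tagging and three for imaging, but that assumes Anp1 is a neutral landmark in both strains. Bleed-through and scoring bias are covered, and three clones should expose a stray transformant. None of that catches a problem shared by every mutant clone.

Could the deletion move the marker? I know that Anp1 stays in the early Golgi through continual recycling, and Ykt6 serves that traffic. Poorly prenylated Ykt6 could let Anp1 leak toward the vacuole, changing my denominator even if the transporter behaves normally.

Could the marker also harm the mutant? Anp1 belongs to a complex that builds cell wall mannan, and as I recall, the ECM genes were named for cell wall phenotypes. A bulky triple tag might cost some activity that wild-type cells can spare. If the deletion already depletes Golgi mannosyltransferases, the combination could be very sick or dead. Normal growth does not reassure me, because it shows only that the mutant copes with untagged Anp1. PCR would confirm the junction while telling me nothing about function, and rare survivors might carry suppressors.

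So I expect wild-type integrants readily, but I think there is a substantial risk of getting no healthy tagged mutants, or ones with dim, misplaced Anp1. This is an inference, though I trust it enough not to book a month of imaging around that strain.

In week one I will tag the wild type and then cross it to the mutant, switching mating type if necessary. Dissecting tetrads in weeks two and three will distinguish a genetic interaction from a failed transformation. From the first day I will also tag Grh1 in both haploids, since I know it as a peripheral early-Golgi protein outside the mannan machinery, although it also lies near ER exit sites.

Week four goes to blind imaging, and I expect Grh1 to supply the usable comparison. I will rely on Anp1 only if its mutant segregants grow normally and retain normal puncta.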